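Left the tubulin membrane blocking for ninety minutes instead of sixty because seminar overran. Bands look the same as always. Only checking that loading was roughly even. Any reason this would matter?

No, an extra half hour of blocking makes no practical difference. An hour is a convenient convention, and membranes are routinely blocked for two hours at room temperature or overnight in the cold. Very long blocking can weaken a marginal signal, but tubulin is abundant and your bands look as they always do. If they're similar across the lanes and not saturated, you have your rough loading check and can carry on.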